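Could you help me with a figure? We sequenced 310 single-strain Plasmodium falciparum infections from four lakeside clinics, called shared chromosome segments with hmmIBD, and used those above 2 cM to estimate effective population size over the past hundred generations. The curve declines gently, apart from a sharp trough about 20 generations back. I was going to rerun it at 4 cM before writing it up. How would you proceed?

Stay at 2 cM. Even with accurate calls, an IBDNe trough there can come partly from immediate relatives, whose shared segments are under 1.5 generations old. A 4 cM cutoff keeps those long segments and worsens older estimates.

Simulate a smooth history matching your data, then fit it with and without those segments. Expect removal to shrink the trough considerably, but check, because other labs' results are mixed. Your real segments have no known ages, so try pruning relatives down through sibling-level sharing, an unvalidated substitute needing calibration. Report the trough as a possible artifact.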